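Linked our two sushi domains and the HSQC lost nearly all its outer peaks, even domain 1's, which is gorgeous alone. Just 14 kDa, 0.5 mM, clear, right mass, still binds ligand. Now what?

My first bet is folded protein that aggregates, even in a clear sample. That broadens away both domains' core peaks, leaving flexible residues visible. Scrambled disulfides come next, especially from E. coli or refolding, since mispairing preserves the mass and a small folded fraction can explain binding. Interdomain exchange is third. Size alone won't do this at 14 kDa.

Before refolding, repeat the HSQC at about 20 μM with many more scans, then add CHAPS stepwise to about 10 mM, which may break up aggregates. Outer peaks returning suggest association, which SEC-MALS can confirm. Also run reducing and nonreducing SDS-PAGE. Nonreduced ladders or multiple bands point to disulfides, though analytical reverse-phase HPLC separates monomeric isomers better.

For association, keep the prep and use the mildest condition giving nearly all expected peaks. Also try different salt concentrations, a pH further from the pI, or 50 mM each of arginine and glutamate. CHAPS may impede binding, so test that without detergent, adding unlabeled construct to labeled ligand if it's a protein. Watch for fading peaks as well as shifts, with a nonbinding control.

For scrambling, refold at 0.1 mg/mL or less, around pH 8.5, with 2 mM reduced and 0.5 mM oxidized glutathione, then isolate the good species by ion exchange or ligand affinity. Secretion from Pichia is the reliable fallback.

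If it is one clean monomer, try 35 to 40 °C and saturating ligand, either of which may sharpen exchanging peaks. Also record domain 2 alone, since it may be the sticky or misfolded partner. If you reclone, keep the native linker and a few residues beyond each terminal cysteine.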